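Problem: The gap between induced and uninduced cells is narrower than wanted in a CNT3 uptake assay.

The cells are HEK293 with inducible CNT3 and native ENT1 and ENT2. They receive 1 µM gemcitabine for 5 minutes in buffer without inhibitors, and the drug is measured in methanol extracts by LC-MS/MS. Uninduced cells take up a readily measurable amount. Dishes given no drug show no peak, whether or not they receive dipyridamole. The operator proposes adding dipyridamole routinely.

Add 5 µM dipyridamole to the uptake solution for both induced and uninduced cells. Blocking ENT1 and ENT2 should reduce drug entry into the controls and limit escape of the drug that CNT3 has concentrated.

This step can backfire when the substrate is unlabelled uridine. Mass spectrometry cannot distinguish added uridine from the cells' own, and dipyridamole can raise the control enough to shrink the fold change. Trapping of endogenous uridine is the suspected, unproven reason, and 50 nM nitrobenzylthioinosine is the better starting point for that substrate. Here the analyte is gemcitabine, which cells do not make, and the drug-free dishes stay empty with dipyridamole present. There is no native pool to inflate the control.

Equilibrate the cells in buffer for at least 20 minutes at 37 °C, then apply gemcitabine and inhibitor together for 5 minutes. Wash four times with ice-cold buffer and extract with methanol. Normalise to protein from parallel dishes, divide induced by uninduced uptake, and confirm that the ratio has widened. Revisit the inhibitor choice if the substrate changes.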